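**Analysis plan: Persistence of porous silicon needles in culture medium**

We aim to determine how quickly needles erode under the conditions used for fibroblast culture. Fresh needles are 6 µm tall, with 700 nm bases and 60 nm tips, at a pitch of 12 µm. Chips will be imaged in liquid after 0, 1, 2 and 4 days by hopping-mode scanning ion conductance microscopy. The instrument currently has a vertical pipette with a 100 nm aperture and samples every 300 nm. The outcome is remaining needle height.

An ion conductance map records where the current fell to the setpoint, so a surface that barely obstructs current can be absent from it. Walls nearly parallel to the pipette behave this way. An intact needle could thus be scored as fully eroded, an error that no correction for broadening would repair.

**Detectability.** We will calculate the wall angle from vertical as arctan[(base width − tip width)/(2H)], with H denoting height. Fresh needles give about 3°, and their tips are smaller than the aperture and one fifth of the pixel spacing. We therefore expect nearly flat vertical scans even on day 0 and will not use them to score erosion. Finer sampling would improve only the chance of finding an apex.

**Acquisition.** All heights will come from scans with the pipette and hopping axis inclined at θ = 33° above the substrate, so that the walls restrict current more strongly. Hops will be 13 µm, exceeding the isolated-feature minimum of H/sin θ, about 11 µm. Shadows will extend H/tan θ, about 9.2 µm, and chips will be rotated to expose concealed faces.

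**Processing.** Raw profiles, which should resemble steps, will be corrected for slope and rotated into substrate coordinates. Height will be computed as w sin θ + u cos θ, where w points back along the pipette and u is its upward perpendicular.

**Validation.** Support for this detection failure is limited, with neither a critical angle established nor lateral contact excluded. We will first test our aperture, setpoint and pixel size on a known intact array and check it afterward for damage. Noise will be measured on a calibration grid at 33°, and spacing and shape will be checked by electron microscopy.

**Interpretation.** Needles will be scored as lost only when they are absent from angled scans that detect fresh controls and electron microscopy agrees.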